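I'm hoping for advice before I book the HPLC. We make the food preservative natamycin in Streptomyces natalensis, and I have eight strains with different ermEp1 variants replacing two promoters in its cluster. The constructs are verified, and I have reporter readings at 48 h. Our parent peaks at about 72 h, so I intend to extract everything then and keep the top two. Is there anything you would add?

Book enough time for full production curves before discarding anything. Even strong constitutive promoters can make production begin later and last days longer, so your best strain could look mediocre at 72 h. The delay is about half a day in the limited setting where it is known, and yours could differ or be absent.

1. Run all eight strains and the parent in triplicate. Measure natamycin and dry biomass every 12 h, adding samples at 18 and 30 h. Record onset as the window between the last negative and first positive samples.

2. Go to at least 96 h, and keep sampling any strain that is still climbing. Choose your two by their individual maxima, and harvest before any decline.

3. Repeat the reporters, including the native promoters, on that schedule in your production host and medium. Use (sample activity − promoterless activity) / dry biomass, and verify with cluster RNA. Your 48 h readings cannot reveal onset or duration.

4. Retain unequal promoter pairs and add single replacements, because balance between operons can matter more than strength.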